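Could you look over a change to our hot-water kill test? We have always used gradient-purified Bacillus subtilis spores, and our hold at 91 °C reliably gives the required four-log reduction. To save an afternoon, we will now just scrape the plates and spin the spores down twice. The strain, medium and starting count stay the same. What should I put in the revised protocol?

Put in a newly measured hold. Dropping the gradient leaves spores that die more slowly in wet heat, most noticeably when plate-grown, so your existing time may miss four logs. Checks of core water, calcium dipicolinate or germination can all miss this change.

Prepare two independent harvests the quicker way and follow their viable counts at 91 °C in your test liquid. Note when each reaches 0.01% of its starting count. Adopt the later time, extend it for heating lag and batch differences, and verify it. Repeat whenever the cleanup changes.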